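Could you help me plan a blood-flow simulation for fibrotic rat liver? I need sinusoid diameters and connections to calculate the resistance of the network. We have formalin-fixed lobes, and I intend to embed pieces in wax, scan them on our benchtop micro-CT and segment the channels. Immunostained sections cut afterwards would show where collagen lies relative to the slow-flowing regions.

Your model depends on seeing liver sinusoids in wax, which some laboratories manage and others don't. First scan one narrow, unstained core for many hours, applying drift correction and phase retrieval, and verify the channels against its histology.

If they are untraceable, freeze-dry fixed, unstained pieces and scan them air-filled. Rehydration and paraffin embedding then allow H&E and immunostaining.

Drying largely preserves architecture but may leave 30% of the volume and two-thirds of the length, so uncorrected diameters would greatly inflate resistance. Absolute dimensions remain unvalidated, so measure your own shrinkage and compare with conventionally processed tissue before modelling.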